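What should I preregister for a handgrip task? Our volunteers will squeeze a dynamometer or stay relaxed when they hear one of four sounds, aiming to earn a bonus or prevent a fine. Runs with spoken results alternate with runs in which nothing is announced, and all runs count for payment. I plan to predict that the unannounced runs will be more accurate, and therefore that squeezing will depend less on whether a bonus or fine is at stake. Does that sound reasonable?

I would predict stronger dependence. Without announcements, squeezing is likely to decline mostly for fine cues, which can increase Pavlovian bias and accuracy together. Evidence is sparse, so test this directly. For each run type, score accuracy as (squeeze-for-bonus − squeeze-to-prevent-fine) + (relax-to-prevent-fine − relax-for-bonus), and compare the scores, adjusting for run number. Commit to reporting all four conditions, since better relaxing under threat raises the score just as missed squeezes under threat do. Leave the mechanism open, because both diminished feelings of control and general caution could produce the increase.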